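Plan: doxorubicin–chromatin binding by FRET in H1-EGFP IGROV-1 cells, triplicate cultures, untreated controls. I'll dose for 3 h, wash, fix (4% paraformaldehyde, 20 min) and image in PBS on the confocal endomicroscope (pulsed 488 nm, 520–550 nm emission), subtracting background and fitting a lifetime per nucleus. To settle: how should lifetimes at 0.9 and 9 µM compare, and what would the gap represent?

Doxorubicin absorbs across part of EGFP's emission band, so drug intercalated within a few nanometres of H1-EGFP can shorten its lifetime. However, the drug also fluoresces under 488 nm light, with a lifetime near 1 ns when free, and could mimic that shortening. To pull a mean of 2.4 ns down to 2.1 ns, it would need to supply roughly a fifth of the photons. That is unlikely with well-expressed EGFP, even allowing for nuclear accumulation. Doxorubicin is tens of times dimmer per molecule, intercalation quenches it much further, and your filter catches only its blue edge. Untagged cells given 9 µM would measure the leak.

The handling also acts on the sample. Washing and standing in PBS remove loosely held drug, while formaldehyde can link doxorubicin's amino sugar to guanine and can shift EGFP's own lifetime a little. Identically fixed controls account for that shift, and the cross-linking mainly traps drug already in DNA. These effects could change the size of the gap, but erasing it would require them to equalise the loading from a tenfold dose difference, which is implausible. Keep washes brief and the delay before imaging consistent.

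Expect shorter lifetimes at 9 µM, plausibly by a few tenths of a nanosecond, with 0.9 µM lying closer to untreated. The gap should mainly represent more FRET from a greater density of chromatin-bound doxorubicin near H1-EGFP. It is a relative measure of drug retained after washing and fixation, and need not scale in proportion to dose.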